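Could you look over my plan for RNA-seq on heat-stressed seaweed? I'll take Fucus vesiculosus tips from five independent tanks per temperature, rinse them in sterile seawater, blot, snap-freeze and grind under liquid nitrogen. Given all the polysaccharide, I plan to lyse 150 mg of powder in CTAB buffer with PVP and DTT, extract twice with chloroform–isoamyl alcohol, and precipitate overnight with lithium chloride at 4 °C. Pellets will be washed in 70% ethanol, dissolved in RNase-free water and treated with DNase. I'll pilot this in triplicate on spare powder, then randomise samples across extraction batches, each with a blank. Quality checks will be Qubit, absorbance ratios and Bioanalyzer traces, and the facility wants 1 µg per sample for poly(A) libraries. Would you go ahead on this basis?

My first thought with Fucus is what might travel with the RNA, since the tissue is rich in alginate, fucoidan and phlorotannins. Oxidised phenolics can bind nucleic acids, while acidic polysaccharides can form viscous pellets and inhibit enzymes. Your chemistry addresses both. PVP binds phenolics, DTT limits their oxidation, and standard high-salt CTAB buffer with two chloroform extractions removes much of the unwanted material. Lithium chloride then precipitates RNA fairly selectively, leaving most remaining carbohydrate behind. Some carryover is possible, but the pilot should expose it through gelatinous pellets, poor absorbance ratios or disagreement between Qubit and absorbance estimates.

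Next I wonder about yield. Getting 1 µg from 150 mg requires roughly 7 µg per gram of tissue after losses, which seems attainable from growing tips. Lithium chloride is inefficient with very dilute RNA, but overnight precipitation helps, and you will measure recovery on spare powder before committing the real samples. Its poor recovery of small RNAs does not matter for poly(A) libraries.

I also consider whether the library method suits the organism. Brown algal nuclear messages are polyadenylated, so selection should work and will exclude most RNA from surface bacteria. Organellar transcripts will be poorly represented, which is an ordinary limit of this approach. Plastid ribosomal RNA can add Bioanalyzer peaks and depress the automated integrity score, but you will have the traces themselves to distinguish that from degradation. DNase treatment deals with residual genomic DNA.

Finally, heat stress could alter tissue composition and therefore extraction quality. Your quality checks would reveal a serious difference between temperatures, and randomised batches keep processing day from masquerading as treatment. Rinsing in seawater avoids osmotic shock, and snap-freezing limits handling responses.

I would go ahead as planned. The main remaining risk is low yield or polysaccharide carryover, and your pilot already tests for both. I am fairly confident that this protocol will give you RNA suitable for sequencing.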